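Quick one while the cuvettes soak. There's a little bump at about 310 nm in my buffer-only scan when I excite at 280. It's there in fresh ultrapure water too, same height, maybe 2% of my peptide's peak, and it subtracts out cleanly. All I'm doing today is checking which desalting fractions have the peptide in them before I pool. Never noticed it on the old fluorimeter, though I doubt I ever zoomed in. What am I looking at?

That's the Raman scatter peak of water. A little of the excitation light loses energy to the water's stretching vibration, a shift of about 3,400 wavenumbers, which puts it at 309 to 310 nm when you excite at 280. That's why it's the same height in buffer and ultrapure water, and it would have been there on the old instrument too.

At 2% of your peak and subtracting cleanly, it's no problem. Keep the same settings across the fractions, subtract the blank and pool as planned.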